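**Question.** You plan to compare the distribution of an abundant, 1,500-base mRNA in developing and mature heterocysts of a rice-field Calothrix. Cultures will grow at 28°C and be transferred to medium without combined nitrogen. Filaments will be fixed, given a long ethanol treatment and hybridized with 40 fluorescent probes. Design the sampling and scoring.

**Model answer.** The two groups differ in their wrapping, and the detecting agent comes from outside. In any such comparison, the less permeable group tends to seem poorer in target. Magnetic resonance of fungi offers a precedent: a signal-boosting additive can fail until the sample is ground in it, probably because it cannot get among the packed wall polymers.

Here the heterocyst envelope may exclude the probes. Newly completed cells would look empty, tempting us to abandon the mature half of the comparison.

Detectability need not decline steadily, however. In Anabaena it lasts until about 20 hours, is lost at 24 and is back at 48, probably because older envelopes leak. Calothrix needs its own timetable, so I would pilot collections every four hours from 12 to 28, then at 36, 48 and 72, regardless of blanks, testing access with a ribosomal RNA probe. Rather than presume that late positives are young, I would stage cells by pigment and envelope thickness, and report the proportion labeled at each stage and time.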